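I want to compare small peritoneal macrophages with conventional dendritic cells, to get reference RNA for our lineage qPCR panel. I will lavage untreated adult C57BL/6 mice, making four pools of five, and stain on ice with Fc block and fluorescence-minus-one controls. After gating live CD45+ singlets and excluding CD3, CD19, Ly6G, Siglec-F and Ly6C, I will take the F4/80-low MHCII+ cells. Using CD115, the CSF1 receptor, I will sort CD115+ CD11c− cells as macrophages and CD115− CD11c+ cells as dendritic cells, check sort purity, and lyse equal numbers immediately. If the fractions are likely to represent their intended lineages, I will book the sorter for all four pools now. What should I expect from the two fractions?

The RNA will come from whatever falls into two surface-marker gates, so how well do those markers track lineage in a resting peritoneum? The F4/80-low MHCII+ population contains both small peritoneal macrophages and conventional dendritic cells. CD11c alone would separate them poorly, because some of the macrophages express it. Here, though, CD115 makes the distinction, and the ambiguous double-positive cells enter neither tube. The macrophage reference will represent the CD11c-negative subset, which is adequate for a lineage comparison.

Could macrophages lose CD115 and slip into the dendritic gate? The receptor is internalized or shed with warmth, ligand exposure and inflammatory activation. These mice are untreated, lavage needs no warm enzymatic digestion, and staining is on ice, so there is little to drive that loss. A cell would also have to be CD11c-positive to be misassigned, while fluorescence-minus-one controls help place both boundaries.

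What else might get in? Peritoneal B cells are abundant and MHCII-positive, but CD19 removes them. Siglec-F removes eosinophils, Ly6G neutrophils, and Ly6C newly arrived monocytes and plasmacytoid dendritic cells. Large peritoneal macrophages are F4/80-high and fall outside the parent gate. Fc block and singlet gating limit the remaining routes, and the purity check will expose sorting errors.

Will there be enough material? Five mice should give several million cells or more, so even a population at half a percent amounts to tens of thousands before sorting losses. That is ample for qPCR, and immediate lysis leaves little time for expression to drift.

I expect the CD115+ CD11c− fraction to be predominantly small peritoneal macrophages, richer in Csf1r and Mafb, and the CD115− CD11c+ fraction to be predominantly conventional dendritic cells, richer in Flt3 and Zbtb46. Both will express MHCII genes, and the dendritic fraction will probably include both main subsets. I am fairly confident that they will represent their intended lineages, so go ahead and book the sorter for all four pools.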